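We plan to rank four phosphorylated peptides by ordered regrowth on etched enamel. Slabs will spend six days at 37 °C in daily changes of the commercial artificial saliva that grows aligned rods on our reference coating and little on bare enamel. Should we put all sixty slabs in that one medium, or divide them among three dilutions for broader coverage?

Use of a single strength of anything raises the question of whether it is too strong, since a process driven hard can return less of what you want. Overnight lysis of dried blood spots in hot guanidine, for instance, inexplicably loses scarce malaria DNA that an hour's lysis recovers.

On enamel, the trouble requires a bath that deposits mineral regardless of the surface. Strongly supersaturated calcium phosphate buffer can do this, probably by precipitating spontaneously, leaving even good coatings under disordered mineral. Your medium, however, already distinguishes a working template from bare enamel.

Six days in artificial saliva is the very test a coating should get before being rejected, so keep all sixty slabs in it. Include your usual controls, change it daily, and rank the peptides by cross-sectional alignment and hardness recovery.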